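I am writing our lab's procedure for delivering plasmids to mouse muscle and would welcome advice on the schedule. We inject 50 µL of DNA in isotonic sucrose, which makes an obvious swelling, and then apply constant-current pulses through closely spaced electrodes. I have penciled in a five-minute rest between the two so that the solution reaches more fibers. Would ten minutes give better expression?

The low conductance that sucrose creates in living muscle lasts only minutes, even with a large bolus. At constant current, field scales roughly as 1/conductance, so your five-minute rest forfeits the boost. Even one minute may halve expression.

Remove the rest. Measure baseline conductance as I/V, arm the stimulator with twice the baseline voltage available, then inject and pulse immediately with the electrodes in the bolus. Confirm that I/V during the pulse is below baseline. Evidence on the timing is sparse, so check zero, one and five minutes in separate muscles.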